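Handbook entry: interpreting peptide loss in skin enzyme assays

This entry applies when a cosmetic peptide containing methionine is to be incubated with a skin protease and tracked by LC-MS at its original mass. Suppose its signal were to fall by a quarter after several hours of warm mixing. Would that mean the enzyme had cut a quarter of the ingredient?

Tracking only the original mass makes oxidation indistinguishable from cutting. Elabela-32 oxidizes substantially without detectable cleavage in rat neprilysin assays, so check for that risk here.

1. Take initial and final full scans, because oxidized chains appear 16 Da heavier per oxygen.
2. If they appear, sum oxidized and unmodified full-length areas in every sample, because both are uncut. This presumes similar molar responses.
3. Normalize to an internal standard and then to time zero, to obtain the uncleaved fraction.
4. Attribute the loss to cleavage when this fraction drops and fragments increase.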